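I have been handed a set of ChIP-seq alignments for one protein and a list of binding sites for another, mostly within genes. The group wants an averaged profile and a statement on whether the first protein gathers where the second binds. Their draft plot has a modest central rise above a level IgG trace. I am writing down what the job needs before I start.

What would this plot look like with no immunoprecipitation at all? Bound sites often have distinctive chromatin that gives up DNA easily, and that can lift input two- or threefold. The IgG may just be too shallow to show it. Flat unbound sites wouldn't reassure me either, and nor would mappability correction.

So my first request is input from the same cells and protocol, at comparable depth. I can't borrow a bias estimate from another dataset. If there is no input, I can only call this read accumulation of undetermined origin.

Assuming I get it, both libraries go through one pipeline: I deduplicate per replicate, pool, and count midpoints once. Every site gets an unbound counterpart in its transcript, equally far from the corresponding landmark.

I'll draw four summed profiles, namely ChIP and input at the sites (Ct, It) and at their counterparts (Cc, Ic), enlarging bins if input is scarce. Then I'll draw Ct/It and Cc/Ic. Their quotient, R = (Ct/It)/(Cc/Ic), is the number that matters.

Each bin gets Fisher's exact test on [[Ct, It], [Cc, Ic]], and I'll test the middle window against two half-width flanks in the same way. To see whether those P values are trustworthy, I'll keep reshuffling site labels, with ChIP and input attached, until the proportion under 0.01 steadies. Clearly more than 1% means I lower my cutoff. A known positive should also survive the division.

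If R sits near one, I'll write "no detectable enrichment beyond input" and note that individual loci could differ. If it is higher, I'll look for a hole in the input. Even without one, I can't claim occupancy, since active promoters and busy genes can come down without the target. I'll need the enrichment to disappear with the same antibody in knockout or untagged cells, or an independent assay to agree.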